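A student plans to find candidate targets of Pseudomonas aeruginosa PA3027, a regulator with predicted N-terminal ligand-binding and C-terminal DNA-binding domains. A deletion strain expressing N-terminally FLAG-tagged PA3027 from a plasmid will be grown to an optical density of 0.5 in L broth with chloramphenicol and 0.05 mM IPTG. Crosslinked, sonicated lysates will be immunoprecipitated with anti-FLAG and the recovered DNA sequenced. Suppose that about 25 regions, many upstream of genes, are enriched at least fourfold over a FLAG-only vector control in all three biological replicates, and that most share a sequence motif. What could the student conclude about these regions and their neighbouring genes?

Crosslinking fixes proteins to the DNA they occupy in living cells, and anti-FLAG then recovers the fragments attached to tagged PA3027. The FLAG-only control accounts for DNA that comes down through the antibody, beads or tag alone. Fourfold enrichment in all three replicates therefore marks reproducible, PA3027-dependent occupancy.

Could the tag have spoiled the protein? FLAG is short and sits at the opposite end from the predicted DNA-binding domain. More tellingly, a misfolded protein would be expected to give little enrichment or nonspecific signal, whereas this one repeatedly selects about 25 regions, most with a common motif. Its DNA recognition is evidently working.

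The student can conclude that PA3027 occupies these regions in vivo under the conditions used, and that the motif is probably its recognition sequence. The neighbouring genes and operons, especially those with a site just upstream, are good candidate direct targets. Comparing their expression with and without PA3027 would then show which are activated, repressed or unaffected.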